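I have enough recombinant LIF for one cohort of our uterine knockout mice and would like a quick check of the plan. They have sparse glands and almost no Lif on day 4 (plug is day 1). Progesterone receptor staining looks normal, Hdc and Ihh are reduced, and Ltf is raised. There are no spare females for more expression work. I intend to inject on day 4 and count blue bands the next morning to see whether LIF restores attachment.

Your low Hdc and Ihh with raised Ltf suggest weak progesterone priming, despite normal receptor staining. Such a uterus may become receptive late, so day 4 LIF could fail merely by arriving early.

Spend your one attempt on day 5. Inject 50 µg intraperitoneally at 09:00, then give blue dye and collect on day 6. Include vehicle-treated knockouts that day, since some may implant unaided. This timing comes from only one mutant line, so before trusting a negative result, check in later animals whether and when those transcripts normalize.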